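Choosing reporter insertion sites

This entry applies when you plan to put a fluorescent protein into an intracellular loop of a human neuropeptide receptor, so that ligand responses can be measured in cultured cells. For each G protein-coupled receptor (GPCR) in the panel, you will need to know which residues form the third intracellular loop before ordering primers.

The usual shortcut is to number the loops from a highly ranked topology predictor, but good general scores do not ensure correct GPCR helix counts. OCTOPUS and MEMSAT-SVM miscount about every second receptor with at least one human sequence set and pipeline. One missed helix can make you choose the wrong loop.

1. Start with Swiss-Prot annotation or CCTOP. This choice matters most. CCTOP combines ten predictors, weighting each from 0 to 1 by accuracy and experimental evidence by 20, so evidence dominates where it exists. Expect seven helices for roughly nine in ten human GPCRs from either source.

2. If you run predictions, remove any transit or signal peptide. After removing a signal peptide, constrain the new N-terminus to be non-cytosolic, since cleavage occurs on that side. This is workable preparation, though it has not been shown to improve counts. Look over the cuts, because signal peptides are sometimes missed or wrongly called.

3. Before relying on one predictor, run three or four, including HMMTOP and TMHMM, through our pipeline. Use about 50 full-length GPCRs with well-supported counts across the large subfamilies. We test locally because labs get different results and even rank those two tools in opposite orders.

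4. Accept a tool for counting helices in unannotated receptors at about 90% agreement or better, provided no subfamily is weak, and inspect unusual counts. If it falls short, examine settings, trimming and parsing on a few failures, since the fault could be ours. Return to step 1 if errors persist.

5. Give extra scrutiny to CCTOP reliability scores under about 85%, which mark less certain predictions. This general cutoff catches a sizable minority and has not been validated family by family.

6. Confirm that the stretch between helices five and six is assigned to the cytosol and lines up with that loop in a well-characterized relative, because a count of seven does not verify a topology. Order primers once both agree.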